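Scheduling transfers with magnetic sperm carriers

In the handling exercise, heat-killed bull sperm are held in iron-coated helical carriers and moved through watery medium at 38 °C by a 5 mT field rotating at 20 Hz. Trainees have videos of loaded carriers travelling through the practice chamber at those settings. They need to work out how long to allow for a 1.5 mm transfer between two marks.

1. Identify what supplies the thrust, because this determines whether the recorded speed needs adjusting. Live sperm pushing magnetic caps can swim about 1.6 times faster in a static steering field than without it, probably because head restraint changes their flagellar wave. Here the cells are dead and the rotating helix provides propulsion. There is no beat to respond, so use the recorded speed as it stands.
2. Measure each loaded carrier's displacement along the route and divide by elapsed time. Loaded carriers already include the drag of the cell, and using displacement excludes sideways wobble.
3. Repeat for several carriers, since fabrication and loading vary.
4. Divide the transfer distance by the forward speed. For example, a carrier advancing at 25 µm/s needs 1500/25 = 60 seconds. Use the slower carriers to set the time allowance.
5. Run the transfer with the same medium, field strength and rotation rate as in the videos. Speed depends on rotation rate, and a helix driven too fast stops keeping pace with the field.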